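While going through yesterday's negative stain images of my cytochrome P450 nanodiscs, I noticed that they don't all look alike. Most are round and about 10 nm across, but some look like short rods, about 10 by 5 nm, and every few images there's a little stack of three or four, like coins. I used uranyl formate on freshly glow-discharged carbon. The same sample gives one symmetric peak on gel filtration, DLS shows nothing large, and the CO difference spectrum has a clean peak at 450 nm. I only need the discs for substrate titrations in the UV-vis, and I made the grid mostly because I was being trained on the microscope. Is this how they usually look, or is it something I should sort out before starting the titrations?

That's how nanodiscs usually look, so go ahead with the titrations.

- The round particles are discs lying flat.
- The rods are discs seen edge on, with 5 nm being the bilayer thickness.
- The stacks, called rouleaux, commonly form as the stain dries. Significant stacking in solution would have shown up by DLS or gel filtration.

Your clean 450 nm peak also says the heme site is intact, so there's no need for another grid.

For the titrations, start with about 1 µM P450, keep organic solvent below 1%, and add matching solvent to the reference cuvette. Hold the disc concentration constant between runs, because hydrophobic substrates partition into the lipid and shift the apparent Kd.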